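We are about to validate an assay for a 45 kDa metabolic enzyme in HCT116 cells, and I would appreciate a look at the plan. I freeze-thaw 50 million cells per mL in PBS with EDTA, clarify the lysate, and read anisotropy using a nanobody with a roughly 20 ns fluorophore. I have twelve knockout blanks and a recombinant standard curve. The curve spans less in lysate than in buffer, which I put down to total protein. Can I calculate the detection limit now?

A limit calculated now may understate what your assay can do. Clarified lysate still carries DNA and RNA, which can make unbound probe tumble slowly and compress the curve. Protein concentration tells you little about this, and blank subtraction leaves the compression in place.

Remake the lysates without EDTA, since the nuclease you need depends on magnesium. Use PBS, 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free inhibitors. After three freeze-thaws, treat with a Benzonase-type enzyme at 37 °C for 90 minutes, then clarify at 20,000 × g for 20 minutes at 4 °C.

The benefit in your cells needs measuring. Put a same-dye irrelevant nanobody into buffer, treated lysate and lysate warmed without nuclease. Raise the dose until the offset plateaus, and blot to verify that your target stays whole and soluble. Pursue optical background, then nonspecific binding, only for what remains.

Repeat your blanks and subsaturating standards in a constant amount of digested knockout lysate, subtracting the irrelevant nanobody's readings. Then calculate 3.3σ/slope, taking σ as the standard deviation of those new blanks.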